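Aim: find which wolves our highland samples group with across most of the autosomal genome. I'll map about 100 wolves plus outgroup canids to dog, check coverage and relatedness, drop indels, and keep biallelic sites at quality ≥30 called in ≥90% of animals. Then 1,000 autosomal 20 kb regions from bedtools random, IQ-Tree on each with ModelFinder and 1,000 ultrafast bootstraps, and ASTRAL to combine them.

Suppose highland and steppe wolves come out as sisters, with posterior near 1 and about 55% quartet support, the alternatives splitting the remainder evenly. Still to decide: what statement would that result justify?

The windows aren't stratified by recombination rate, and low- and high-recombination regions can retain different ancestry after gene flow. However, the question concerns most of the autosomal genome, and random windows sample each class in proportion to its length. With 1,000, sampling error on quartet support is roughly three percentage points at 95% confidence, far too little to close the gap between 55% and 22.5%. No resampling is needed.

The justified statement is that, among the populations sampled, highland wolves group with steppe wolves as the predominant, strongly supported autosomal relationship. About 55% of gene-tree quartets agree, and the evenly split remainder is consistent with incomplete lineage sorting along a short ancestral branch.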